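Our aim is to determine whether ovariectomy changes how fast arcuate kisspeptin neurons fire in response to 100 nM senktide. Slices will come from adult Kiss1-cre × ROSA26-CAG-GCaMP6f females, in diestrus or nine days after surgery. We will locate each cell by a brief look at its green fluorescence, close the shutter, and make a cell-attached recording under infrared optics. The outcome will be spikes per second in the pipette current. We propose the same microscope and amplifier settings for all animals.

Identical settings are appropriate for this outcome. At this interval after ovariectomy, resting GCaMP6f fluorescence in these neurons is severalfold greater than in diestrus. That matters when a widefield camera supplies the measurement, since a bright baseline plus a strong senktide response may exceed its range. Such experiments call for a pilot of both groups and, if no setting fits both, illumination adjusted to equalize baselines.

Our measurement comes from the electrode while the shutter is closed. Fluorescence only identifies the cell, and even an overexposed locating image cannot truncate a current trace. Whatever makes the cells brighter, there is no reason to match their baselines.

Recording and analysis will follow the standard sequence.

1. Select labeled cells by arcuate position and healthy appearance under infrared optics, using the same criteria in each group.
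2. Establish the cell-attached configuration and allow five minutes for stabilization. Keep bath solution, temperature, filtering and sampling rate constant across animals.
3. Record five minutes of baseline, then apply senktide with the same duration and flow rate each time. Use one cell per slice so that every cell is new to the drug.
4. Exclude recordings with unstable seals according to criteria set in advance. Retain cells that are silent at baseline if the recording is sound.
5. Detect action currents in coded files, with the analyst unaware of group.
6. Divide spike count by time in predefined baseline and drug windows. Subtract the baseline rate from the drug rate to obtain each cell's response.
7. Fit a mixed model with surgical group as a fixed effect and mouse as a random effect. Report the difference between groups with its 95% confidence interval.

We will use the proposed settings for every animal and compare firing rates directly.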